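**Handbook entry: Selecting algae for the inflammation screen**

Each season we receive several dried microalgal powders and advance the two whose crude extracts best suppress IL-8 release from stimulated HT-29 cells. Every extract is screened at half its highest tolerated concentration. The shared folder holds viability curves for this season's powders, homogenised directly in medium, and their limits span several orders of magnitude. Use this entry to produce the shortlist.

1. Redetermine the limits with washed biomass. Dried-on growth-medium residues can force doses so low that an active alga appears inactive, and the penalty differs between powders.
2. Before breaking any cells, mix each powder gently into isotonic medium at 10% w/v, pellet at the lowest workable speed and repeat. Keep both supernatants. The order matters because dissolved residues cannot be spun or filtered out of a lysate.
3. Refill to the original volume, bead-homogenise at 4°C, verify breakage and spin at 200 × g for 10 minutes, which keeps pigments suspended.
4. Titrate beside unwashed extract, tenfold from 1% to 0.0001%, for the screen's whole duration, since tolerance may fall with time. Refine the washed limit, halve it and confirm viability.
5. Test the supernatants at equivalent doses, washing again if the second is toxic. Compare their protein and pigment with the extract's, because leakage can mimic successful cleaning.
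6. Shortlist on IL-8 suppression at the new doses. Screen the supernatants too if soluble actives matter, because what washes off is unidentified and may include more than salts.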